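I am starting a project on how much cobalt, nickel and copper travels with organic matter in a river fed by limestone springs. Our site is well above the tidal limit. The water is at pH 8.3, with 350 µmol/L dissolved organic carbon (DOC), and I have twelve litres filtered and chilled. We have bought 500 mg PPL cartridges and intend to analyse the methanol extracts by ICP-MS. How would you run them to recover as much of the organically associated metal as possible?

A cartridge can only collect an organically bound metal if it holds on to the ligand, and at pH 8.3 most river ligands are too highly charged to be held. Lowering the pH to 2 neutralises much of that charge and about quadruples carbon retention. Leaving the water untouched spares the complexes from acid, but loses more metal overall.

The balance is given by metal yield ratio = carbon yield ratio × fold change in metal per carbon. Cobalt keeps nearly the whole fourfold gain. Copper and nickel give back about half, and still come out around twice as high.

Begin by saving some filtrate for DOC and total dissolved metals, plus a few litres for a check at natural pH. Acidify the rest with trace-metal-grade HCl until it actually reads pH 2, since limestone water consumes a good deal of acid.

Run methanol and then 0.01 M HCl through each cartridge. Slowly apply one litre, which puts 0.35 mmol carbon on a bed suited to about 0.5 mmol. Follow with two cartridge volumes of 0.01 M HCl and dry under nitrogen. Elute into a tared vial with at least 2.5 mL methanol, and convert the weight to volume. Dry down a portion fully, redissolve it in 1 M nitric acid with rhodium internal standard, and give it 10–15 minutes of sonication before analysis.

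The factors above have a narrow evidence base, so compare blank-corrected yields and metal/carbon ratios from replicates at each pH. Express recovery as extracted metal over total dissolved metal applied, using UV-digested water if totals are measured with chelating resin. Recovering only a third of the carbon and a tenth or less of the cobalt and copper would be unsurprising.

What you can report is metal extractable by PPL at pH 2. Questions about intact complexes also need extracts made at natural ph. If you later sample downstream, expect the copper and nickel advantage to vanish by mid-estuarine salinity.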